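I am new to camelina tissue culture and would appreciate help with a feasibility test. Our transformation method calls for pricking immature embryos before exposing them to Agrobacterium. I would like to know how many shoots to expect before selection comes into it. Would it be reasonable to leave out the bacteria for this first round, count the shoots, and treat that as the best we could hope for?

Prick and inoculate your test embryos exactly as you will in the real work. For Cam139 with LBA4404/pSB1, the two steps together produce more than twice the unselected shoots that pricking does, so your supposed ceiling could be under half the true yield. With another line or strain, this test will show whether you get a rise.

Use several dishes, with pricked-only dishes for comparison. All should regenerate on 150 mg/L Timentin without hygromycin. Score shoots per starting embryo after ten weeks.

Why the rise occurs remains an open question. It may be a reaction of injured tissue to bacteria, or it may come from the media and manipulations that go with inoculation. You can separate these with pricked embryos taken through an identical but bacteria-free inoculation. Beyond the scatter between dishes, their advantage over pricking alone belongs to media or handling, and any further advantage with live cells belongs to the bacteria.

The plan is the same whatever the cause. Judge feasibility from the fully treated dishes, and set embryo numbers for transformation from a separate hygromycin run with every survivor screened.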